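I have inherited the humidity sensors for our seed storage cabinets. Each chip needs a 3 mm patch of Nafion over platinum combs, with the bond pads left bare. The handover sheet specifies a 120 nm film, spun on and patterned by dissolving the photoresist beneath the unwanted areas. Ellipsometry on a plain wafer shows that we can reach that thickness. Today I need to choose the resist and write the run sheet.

Our 1.2 µm resist looks generous until I consider what lands on it. At about 0.3% solids by volume, the liquid depth is 120 nm ÷ 0.003, or 40 µm. Such low walls could stay covered until the polymer has joined into a sheet. I will use 15–20 µm of AZ 4620 so that the patches can part while still fluid.

I will dilute one part 5% Nafion with five parts isopropanol, spin for 3–10 seconds at 750–1000 rpm, and give it 20 minutes at 120 °C in the convection oven. A spare piece with my smallest openings will tell me which solvent, soak and agitation remove the baked resist.

The ellipsometry may not carry over, because wells can hold extra liquid. I will profile actual patches for thickness and rims, tune dilution or speed, and tally losses and bridges. Bridging would make me apply less Nafion first.

Only one laboratory's practice supports this height. Something thinner might work, but I cannot assume so from the dry film.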